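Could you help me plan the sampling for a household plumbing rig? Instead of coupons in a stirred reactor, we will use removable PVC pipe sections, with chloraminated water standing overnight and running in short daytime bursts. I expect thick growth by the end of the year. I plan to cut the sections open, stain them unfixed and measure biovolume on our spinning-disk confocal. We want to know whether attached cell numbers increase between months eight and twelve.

Build the comparison around cell counts and ATP from the same sections that you image. In thick biofilm on PVC, big clusters can appear empty inside, and fluorescent volume can miss a large population. That is known from one chloraminated supply. Your rig may differ, but I would prepare for it, as a spinning disk also records only the fluorescence that reaches it.

Slit each section lengthwise. Use one half for microscopy, including side views of the biggest clusters, and omit the lowest slices that light up on identically stained sterile pipe.

Clean the outside of the remaining half and sonicate it in 50 mL of filtered, dechlorinated tap water for 3 minutes. Scrape the inside, rinse with 10 mL, and add the 5 mL in which you have sonicated the scraper for 1 minute. Run flow cytometry for total and intact cells, and assay intracellular ATP. Multiply each concentration by 65 mL and divide by the inner area, which is π × inner radius × length.

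Keep recovery uniform, as lysis and clumping can distort the values. If counts and ATP rise beyond replicate scatter, report an increase whatever biovolume does.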